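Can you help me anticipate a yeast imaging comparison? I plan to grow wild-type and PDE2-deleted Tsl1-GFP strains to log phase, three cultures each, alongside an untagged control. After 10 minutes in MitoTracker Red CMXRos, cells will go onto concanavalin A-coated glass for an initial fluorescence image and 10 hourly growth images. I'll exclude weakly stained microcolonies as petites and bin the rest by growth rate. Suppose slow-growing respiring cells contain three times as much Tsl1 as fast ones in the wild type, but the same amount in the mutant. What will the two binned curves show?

The comparison pairs each founder's initial Tsl1-GFP signal with the subsequent growth of its microcolony. Growth state in yeast persists over several divisions, so a measurement at the start can reasonably predict the rate over ten hours. Some slow founders will produce faster descendants, which softens the relationship but should not erase it.

The first risk is imperfect removal of petites. They grow slowly for a different reason and would collect in the slow bins, where they could dilute the Tsl1 signal. To flatten a threefold difference, they would have to dominate those bins. Even if a quarter of a slow bin were petites with fast-cell Tsl1 levels, the ratio would still be 2.5. Altered cAMP signalling could shift staining in the mutant, so the threshold should be checked against each strain's own distribution.

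The second risk is background in the green channel. Autofluorescence matters because Tsl1 is scarce in fast log-phase cells, and background equal to their GFP signal would turn a threefold difference into a twofold one. The untagged control, stained and binned identically, measures this along with any MitoTracker bleed-through, which should be small with suitable filters. Using mean intensity per cell area also avoids mistaking larger cells for higher expression.

The wild-type curve should therefore fall as growth rate rises, with the slow bins approaching three times the fast bins after background subtraction. The PDE2-deleted curve should be approximately flat, although its height is not fixed by the supposition, and its slowest bins may be sparse and noisy if raised cAMP reduces the number of slow cells. That contrast would support the conclusion that Pde2 is needed for the normal association between slow growth and high Tsl1 in respiring cells.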